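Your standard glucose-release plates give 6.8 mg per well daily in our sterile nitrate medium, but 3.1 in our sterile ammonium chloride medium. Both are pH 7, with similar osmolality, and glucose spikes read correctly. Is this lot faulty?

Probably not. If both figures come from the same lot, the difference points to the medium. Ammonium roughly halves the measurable glucose from the standard silicone matrix, even at matched pH and osmolality, whereas nitrate does not. The mechanism is uncertain, but ammonia may react with concentrated glucose inside the matrix, forming products that glucose assays miss. Your sterile wells and spike recoveries argue against consumption and assay interference, but wouldn't reveal such a reaction.

One plate should settle it:

1. Fill triplicate wells with each medium, and with nitrate medium containing 5 mM, 10 mM, 20 mM and your usual concentration of ammonium chloride. Balance osmolality with sodium chloride, which also controls for chloride.
2. Include the reference medium for the quoted release rate, using the specified temperature, fill volume and shaking.
3. Harvest separate wells at about 4, 24 and 48 hours, checking pH and remaining volume. Compare the slopes, so that the initial burst doesn't distort the rates.

If release falls as ammonium rises, levelling off around 20 mM, and the reference is on specification, the lot is fine. If the reference is also off, or replicates scatter widely, send technical support the lot number, storage history and data. If the two media now agree and were originally tested on separate plates, suspect a difference between those plates, such as moisture exposure after opening.

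For your cultures, 3.1 mg per day is usable provided it is steady and you plan around it. For more feed, use a higher-release plate, or lower the fill volume to increase the supply per millilitre. Reducing ammonium chloride only helps below about 20 mM (1.1 g/L), which is rarely practical because you need at least about 0.25 g per g of total glucose to avoid nitrogen limitation. Release may shift as cells deplete ammonium and change the pH.

If you are comparing nitrogen sources, match the measured feeds as closely as possible and report yields per gram of glucose, or nitrate will benefit from about twice the glucose. A reformulated high-release silicone can be almost insensitive to ammonium, though with a larger initial burst, so calibrate it in both media before switching.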